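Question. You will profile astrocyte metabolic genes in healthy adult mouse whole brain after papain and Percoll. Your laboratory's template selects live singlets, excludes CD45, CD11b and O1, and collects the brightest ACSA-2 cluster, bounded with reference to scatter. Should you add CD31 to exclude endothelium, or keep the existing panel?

Model answer. Antibody binding by microglial Fc receptors is the familiar concern, but the CD45 and CD11b exclusions remove those cells.

Reliance on one positive identifier matters more, since anything sharing it is mistaken for the target, as when a mouse's resident staphylococci match an inoculated strain's sequence type and are counted as that strain. With ACSA-2, the trouble comes from intermediate events, which supply endothelial RNA and, despite poor neuron survival, neuronal RNA.

Those events must be collected to do harm, and this template already leaves them out. In this tissue and preparation, taking only the high population can keep both signals very low without CD31 exclusion. Keep the existing panel, and apply the template's usual criteria to every sample.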